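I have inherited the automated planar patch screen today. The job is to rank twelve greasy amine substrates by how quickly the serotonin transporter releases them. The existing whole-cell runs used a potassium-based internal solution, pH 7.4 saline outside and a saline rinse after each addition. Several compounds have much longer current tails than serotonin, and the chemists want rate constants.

Those tails could come from amine seeping out of loaded cells and rebinding. I'll run every well at external pH 5.5 to limit loading. Even then, saline rinses can mislead, so I'll go from five to ten times Km straight into 100 µM cocaine at pH 5.5, provided the chip exchanges within 100 ms. Serotonin gets identical treatment and the same single-exponential fit. The ranking could collapse completely, and only surviving slowness suggests slow release or a slow conformational step. Labs report mixed results, so anyone using this should check against saline-rinsed wells.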